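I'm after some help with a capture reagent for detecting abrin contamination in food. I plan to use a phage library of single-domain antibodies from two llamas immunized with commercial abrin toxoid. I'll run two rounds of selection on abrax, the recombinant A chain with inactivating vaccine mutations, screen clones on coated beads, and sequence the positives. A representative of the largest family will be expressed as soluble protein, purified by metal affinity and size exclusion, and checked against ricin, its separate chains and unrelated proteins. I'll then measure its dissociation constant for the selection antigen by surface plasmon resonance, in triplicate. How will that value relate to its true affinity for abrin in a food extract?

Let's follow the binding site from the llama to the food sample. We start with a commercial toxoid, whose composition we haven't checked. Abrin comes from seeds that also contain the closely related Abrus agglutinin, and the two can copurify. If the toxoid contains much agglutinin, our library may be rich in antibodies that prefer it. Selection on abrax should remove those that are strictly agglutinin-specific, but can retain ones that bind agglutinin tightly and abrin only weakly. Our ricin and unrelated-protein controls wouldn't reveal this.

Next we select on an isolated, mutated A chain, which exposes surface normally covered by the B chain. Immunizing with whole toxoid offers some protection here, because it should favour outward-facing sites. However, inactivation can distort the protein, and nothing in our selection demands binding to native toxin. The few mutations matter only if they affect the epitope, whereas an obstructed epitope could abolish binding. Since we carry forward just one family, that would cost us the whole reagent. Being the largest family shows only that it was abundant or enriched well.

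Finally, we purify the antibody and measure it against abrax again. Size exclusion removes aggregates and triplicates establish precision, but native abrin has never entered the measurement, and neither has food.

So we will have a dissociation constant for abrax in buffer, which we can't assume holds for abrin. I would treat it as a best case: binding to intact toxin could be similar, much weaker or absent, and only a direct test can settle which. We should keep several families and have an authorized laboratory compare them against verified, agglutinin-free abrin and, separately, Abrus agglutinin. Commercial abrin of unchecked purity could give false reassurance. We can then measure recovery and detection limits in spiked food extracts.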